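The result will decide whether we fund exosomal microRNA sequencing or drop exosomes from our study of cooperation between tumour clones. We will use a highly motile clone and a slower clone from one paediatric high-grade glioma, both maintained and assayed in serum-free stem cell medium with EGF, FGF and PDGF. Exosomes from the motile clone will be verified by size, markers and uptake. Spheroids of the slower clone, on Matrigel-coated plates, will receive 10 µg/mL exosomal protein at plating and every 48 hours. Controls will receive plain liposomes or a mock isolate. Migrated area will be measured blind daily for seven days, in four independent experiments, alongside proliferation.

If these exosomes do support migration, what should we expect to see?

Added exosomes can only speed migration if they supply something the slower clone is short of, so supporting migration and increasing it in this assay are different things.

Too little material seems an unlikely obstacle. At roughly a billion or more particles per microgram, you would supply at least ten billion per millilitre, replenish them and confirm uptake. Growth could masquerade as movement, since two doublings can quadruple the occupied area, but your proliferation measurements should expose that. The liposomes and mock isolate likewise cover effects of lipid or material carried over from the medium.

The harder question is what your control spheroids already have. EGF, FGF and PDGF drive ERK and PI3K signalling, while Matrigel engages integrins, and these are the main routes through which exosomal cargo would be likely to promote movement. The slower cells also release their own exosomes directly onto their neighbours and the matrix beneath them. If those inputs already take the clone near its own top speed, set perhaps by its cytoskeleton or cell adhesion, further stimulation will add little. Being slower than its sister clone does not prove that it has room to accelerate. You could therefore see good uptake and overlapping migration curves whether exosomes matter or not, and none of your controls separates those possibilities, because none takes any support away.

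I would expect little or no extra migrated area even if these exosomes do support migration, and I think that somewhat more likely than a clear increase. An increase would justify sequencing, but a flat result would not justify dropping exosomes. Before the funding decision, add a condition with growth factors reduced as far as viability allows. Also suppress exosome release in the motile clone, for example by RAB27A knockdown, and track labelled slower cells in mixed spheroids in that medium, with and without exosomes added back. Slowing that purified exosomes reverse would be your most convincing sign of support.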